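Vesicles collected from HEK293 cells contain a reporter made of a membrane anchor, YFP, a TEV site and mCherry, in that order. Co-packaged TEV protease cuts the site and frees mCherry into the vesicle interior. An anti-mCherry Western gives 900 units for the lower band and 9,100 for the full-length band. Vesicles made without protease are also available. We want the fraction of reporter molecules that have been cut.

Suppose a lane receives N reporter molecules, of which a fraction f are cut. Let a be the signal per intact molecule and b the signal per free mCherry, each including transfer, retention and antibody binding. The bands are then

U = aN(1 − f) and P = bNf.

Writing k = b/a, the product's share of the signal is

P/(P + U) = kf/(kf + 1 − f).

For a partly cut sample, this equals f only when k = 1. Sharp bands and linear exposure place no such constraint on k. For free mCherry it can be small enough to make the estimate five to nearly ten times too low. Solving for f gives

f = P/(P + kU).

Our bands therefore mean 9% if k is 1, but about 50% if k is 0.1. Finding k is the decisive task.

1. Run equal amounts of fully cut and uncut reporter on the sample membrane. Their signals are bN and aN, so dividing the first by the second gives k.

2. Probe the same samples with anti-GFP and calculate the YFP fragment's share separately. Both halves have the same f, so unequal shares demonstrate bias. Equal shares are less informative if the fragments are similar in size and could be lost alike.

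3. Load an equal amount of reporter from protease-free vesicles. Its signal is aN, so f = 1 − U(sample)/U(control), with b absent altogether. This estimate is imprecise for small f and counts degradation as cutting.

4. Remove transfer from the problem by permeabilizing the vesicles and imaging mCherry loss relative to the controls. Cut mCherry escapes, while anchored precursor stays.

The algebra is general, but evidence on how often k is small is sparse, and the cause is unproven. Until these measurements are made, we can say only that the product carries 9% of the signal and that cleavage may be far higher.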